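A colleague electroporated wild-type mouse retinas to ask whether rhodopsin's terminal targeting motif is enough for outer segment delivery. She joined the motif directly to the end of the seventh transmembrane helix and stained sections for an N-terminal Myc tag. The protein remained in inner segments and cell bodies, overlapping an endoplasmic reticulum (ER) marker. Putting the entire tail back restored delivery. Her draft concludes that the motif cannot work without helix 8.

The conclusion is premature. Her deletion also took away the lysine bordering the seventh helix, and the complete tail returned that lysine together with helix 8 and its lipid anchor. Cytoplasmic positive charges help position membrane helices, so a poorly seated helix could explain the same images.

Before revising, she should make the tailless receptor with nothing added, with the lysine, with the motif, and with both. If only the double addition leaves the ER, the motif can act without helix 8. Failure of lysine alone would not clear the junction of blame. A neutral residue in its place tests spacing, while helix 8 and the anchor belong in separate constructs.

She should score outer segment signal over whole-cell signal after background subtraction, averaging per mouse, alongside full-length, untargeted and ER-resident proteins. Roughly half of an untargeted membrane protein reaches the outer segment by default, so partial rescue may show only ER escape. She should also repeat everything, references included, in rhodopsin knockout rods, where delivery can be much lower. Even then, localization supports anchoring only indirectly.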